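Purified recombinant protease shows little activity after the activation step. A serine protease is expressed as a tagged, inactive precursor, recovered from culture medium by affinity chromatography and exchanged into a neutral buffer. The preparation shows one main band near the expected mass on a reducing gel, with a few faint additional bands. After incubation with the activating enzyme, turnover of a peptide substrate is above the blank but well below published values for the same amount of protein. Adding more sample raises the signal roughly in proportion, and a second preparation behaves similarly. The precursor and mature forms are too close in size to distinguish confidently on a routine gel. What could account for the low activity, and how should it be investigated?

The likeliest explanation is that only a fraction of the precursor has been activated. The proportional signal and matching second preparation suggest a systematic problem, but neither separates a small active fraction from uniformly slow enzyme.

Start with an activation time course, sampling at 1, 4 and 16 hours with the current amount of activator and five times more. Include precursor-only and activator-only controls, since the activator may itself cleave the substrate. The causes to consider, in order, are these:

- Activation is incomplete if activity keeps rising with time or activator. Increase either, and check the activator's requirements for pH, salt and calcium.
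- Some protein is misfolded or aggregated if activity plateaus low despite correct cleavage. Check by non-reducing gel and size exclusion, keep the correctly sized peak, and try expression at a lower temperature.
- The new N-terminus may be wrong, which also gives a low plateau. Trypsin-family enzymes can be inactivated by one extra or missing residue, so the junction may need redesigning.
- The assay or protein estimate may differ from the published one. Match the substrate, buffer, temperature and cofactors, and run a reference enzyme. Spiking that reference with the preparation also reveals inhibitor carryover.
- The enzyme is being degraded if activity peaks and falls while smaller bands grow. Activate more briefly and in the cold, then remove the activator.

If the time course doesn't solve it, obtain an intact mass after deglycosylation, or N-terminal sequencing, to distinguish uncut, correctly cut and miscut protein. Also titrate active sites, using a burst substrate such as NPGB for trypsin-like enzymes or a calibrated tight-binding inhibitor. Normal turnover per active site means the working molecules are fine.

If the active fraction stays low, enrich it on an inhibitor resin, such as benzamidine where suitable, or change expression host. If this is a trypsin-family precursor with an engineered site and no acidic trypsinogen segment (DDDDK), adding that segment upstream of the site may give more activatable protein, so test both versions side by side. For many kinetic experiments, the existing preparation is usable when dosed by active-site concentration.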